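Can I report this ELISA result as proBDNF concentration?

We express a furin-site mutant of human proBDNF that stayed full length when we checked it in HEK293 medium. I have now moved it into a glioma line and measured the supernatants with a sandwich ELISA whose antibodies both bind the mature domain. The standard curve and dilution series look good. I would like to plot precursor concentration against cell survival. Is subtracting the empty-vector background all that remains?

No. Your ELISA can detect both precursor and mature protein, and resistance in HEK293 does not establish resistance in glioma cells, whose proteases may cut elsewhere. GDF15 R193A is a useful warning: it resists processing in SW480 but still produces mature-sized protein in Caco-2. A second convertase motif at residues 209–212 might explain this, although that is untested and does not tell us whether BDNF escapes too.

First, inspect all of proBDNF, including the mature domain, for two arginines spaced by two residues. Estimate candidate fragments at 0.11 kDa per residue plus tags and glycans, and ask which your antibodies would capture.

Next, collect medium from vector, wild-type and mutant cultures of both lines. Separate the forms by reducing immunoblot or capillary immunoassay with a mature-domain antibody. Compare mature/(mature + precursor) between constructs within each line.

If mature protein is negligible in the mutant glioma medium, you can report precursor, using a proBDNF standard. Otherwise, the ELISA is reading a mixture, and you need another host or construct before linking survival to proBDNF alone.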